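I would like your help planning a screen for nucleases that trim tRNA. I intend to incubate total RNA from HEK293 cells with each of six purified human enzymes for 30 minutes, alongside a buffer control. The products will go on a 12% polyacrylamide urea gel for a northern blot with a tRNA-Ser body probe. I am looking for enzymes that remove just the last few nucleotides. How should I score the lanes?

Establish which band still has its 3′ CCA before calling any hits. Deacylate the control and enzyme-treated RNA with mild alkali, then run each with and without ligation to an adapter, using a splint that requires the complete CCA end. Probe the body. The band that shifts on ligation carries the tail. If the result is unclear, check ligation efficiency and sequence the excised bands.

Scoring only faster bands risks discarding an active enzyme. In starved, insect-stage Trypanosoma brucei, tRNA-Thr missing its three tail nucleotides runs above intact tRNA-Thr on 8% polyacrylamide with 7 M urea. The slowing is likely caused by the loss of the tail itself. Your human tRNA on a 12% gel may run in either order.

Examine new bands on both sides of the control band. Confirm that each survives deacylation, which excludes charged tRNA, and use leader and trailer probes to exclude precursors. Then calculate trimmed/(trimmed + intact) from the unligated lanes, omitting halves. Rank the six enzymes by how far they raise that fraction above the buffer control.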